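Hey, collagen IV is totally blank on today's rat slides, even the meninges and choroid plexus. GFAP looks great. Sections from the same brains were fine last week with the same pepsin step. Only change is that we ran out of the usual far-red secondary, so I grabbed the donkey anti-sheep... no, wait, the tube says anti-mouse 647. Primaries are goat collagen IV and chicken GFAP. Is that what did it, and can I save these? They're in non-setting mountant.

Yes, anti-mouse won't recognize your goat primary. The primary should still be bound, so the slides are very likely salvageable.

- Soak the coverslips off in PBS, removing any sealant first, and wash three times for 10 minutes.
- Block in 5% donkey serum for 30 minutes. Avoid goat serum and don't repeat the pepsin.
- Add donkey anti-goat 647 at about 1:500 for two hours at room temperature, then wash and remount. Anti-sheep often cross-reacts well enough if that's all you have.

Check your GFAP secondary first, because if it's goat anti-chicken, the anti-goat will label astrocytes too. In that case, stain spare sections using donkey secondaries throughout. Otherwise, try one slide and check the meninges. If they're weak, reapply the primary overnight and repeat the secondary.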